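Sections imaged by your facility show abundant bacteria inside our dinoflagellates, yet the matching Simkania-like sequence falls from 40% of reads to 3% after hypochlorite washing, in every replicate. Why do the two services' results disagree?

Both results could be right, because a bacterium that lives inside algal cells can still be depleted by hypochlorite. Sections show where bacteria sit, whereas sequencing shows whose DNA survives. Simkania's known relatives are obligately intracellular, so the drop alone is weak evidence for a surface dweller.

These are the explanations I'd consider, starting with the first two, either of which would recur in every replicate:

- The wash may penetrate or rupture the host cells and damage internal DNA. This is unproven, so look for lower cell counts, faded chlorophyll and reduced host DNA yield. If you find these, replace bleach with three to five gentle washes in sterile medium, which retain attached bacteria too.
- Chlamydiae replicate inside cells but spread as extracellular elementary bodies, which may outnumber the internal stage and be stripped from cell walls by bleach. Test the supernatant separately for released ones.
- The percentage fell because other sequences rose. Losing most bacterial DNA can let plastid reads or reagent contaminants dominate. Recalculate without organelle reads, compare with the blanks and measure absolute copies by qPCR.
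- The bacteria in the sections are a different organism. Check which taxa persist after washing.

The quickest check is qPCR for the Simkania-like 16S and host 18S on your existing extracts, compared per starting cell. If both fall, the wash is destroying or losing internal DNA. If only the bacterium falls, external material becomes more plausible, although the host nucleus may simply be better protected.

For the next run, split one culture into a rinse-only control and a short series, perhaps 0.001%, 0.01% and 0.1% hypochlorite for one minute. Quench with sodium thiosulfate, count intact cells and extract equal numbers. Track a known surface bacterium too, since there may be no dose that cleans the outside while sparing the inside.

To settle the location, use FISH with a probe matching your sequence on fixed, unbleached cells, with orthogonal views of confocal stacks and a nonsense probe control. Clearing pigments with ethanol reduces autofluorescence, and if the cell covering blocks the probe, hybridise on sections instead. Until then, report both percentages and call the taxon closely associated, with its location unresolved. Don't read their ratio as the proportion living inside.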